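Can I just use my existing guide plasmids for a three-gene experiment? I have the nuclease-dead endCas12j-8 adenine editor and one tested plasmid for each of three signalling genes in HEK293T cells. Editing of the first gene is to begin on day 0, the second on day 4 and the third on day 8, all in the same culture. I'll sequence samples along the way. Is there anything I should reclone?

Your plasmids are right for this. Recloning becomes attractive when three edits should start together. In transfected HEK293T cells, this editor can then use a bare repeat-spacer array, despite lacking the RuvC activity that Cas12j needs for array processing in vitro. An optional terminal HDV ribozyme gives the layout known to rival separate guides.

Your edits start on different days, however, and an array expresses all its spacers together, which would erase the order. Transfect the editor with the first guide on day 0, the second on day 4 and the third on day 8.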